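Cells are sparse at the rim of a retina, exactly where dissection trims tissue away. A flat mount therefore gives too low a total and too high a density, however accurately its cells are counted.

Rinsing seedling roots causes a similar distortion. Clumping Bacillus strains form thick films that shear off in the wash, so colony counts underrate them beside dispersed strains. In both cases, preparation removes a distinctive share of what was to be measured.

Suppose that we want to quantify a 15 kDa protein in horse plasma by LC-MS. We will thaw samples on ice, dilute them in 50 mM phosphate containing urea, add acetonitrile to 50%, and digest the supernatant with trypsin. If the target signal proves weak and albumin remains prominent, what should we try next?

This procedure also throws material away before measurement, and whatever shares that material's behaviour goes with it. The pellet corresponds to the trimmed rim and the rinse water. If it holds the target, a measurable protein could be dismissed as too scarce.

Here, however, gentler treatment is no remedy, because less solvent leaves more albumin. In serum, abundant proteins precipitate between roughly 50% and 60% acetonitrile. Small targets stay dissolved at 60% when the diluent is water, but added salt brings them down earlier. This effect is unexplained and needs confirming in horse plasma.

Replace the buffer with pure water, one volume per volume of plasma, and drop the urea, as acetonitrile supplies partial unfolding. Test 45–70% in five-point steps, examining supernatants and pellets by stained gel for albumin and immunoblot for the target. Choose the lowest percentage that separates them. If none does, add more water before reducing the solvent.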